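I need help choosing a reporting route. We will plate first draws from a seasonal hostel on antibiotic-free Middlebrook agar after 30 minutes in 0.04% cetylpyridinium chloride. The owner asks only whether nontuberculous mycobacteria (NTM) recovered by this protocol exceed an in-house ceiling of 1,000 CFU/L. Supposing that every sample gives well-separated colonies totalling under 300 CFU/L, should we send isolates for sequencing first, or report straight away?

Your total may contain more than the thing you are reporting, and any extra contributors push it upward. That is quite plausible in a hostel's standing water. Where heterotrophic counts are high, so many other bacteria can survive this treatment that under 10% of isolates prove to be NTM, even alongside high NTM qPCR.

To change your answer, though, those extras would have to carry a sample over the ceiling. Yours would be below it with every colony included. Sequencing could only leave the figure unchanged or lower it, and the question concerns only what this protocol recovers.

Report straight away. Give the presumptive counts and the method, and state that recovered NTM were below 1,000 CFU/L in every sample.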